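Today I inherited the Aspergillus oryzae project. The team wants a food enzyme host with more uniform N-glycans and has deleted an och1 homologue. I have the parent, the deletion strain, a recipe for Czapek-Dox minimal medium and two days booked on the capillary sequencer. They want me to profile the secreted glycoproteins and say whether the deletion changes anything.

Before anything else, I need conditions in which the parent uses this gene. Czapek-Dox appeals to me because it brings no glycoproteins along. But wild-type *A. fumigatus* shows its Och1 glycans in Sabouraud and has none detectable in minimal medium. If our mould behaves similarly, I could dismiss a useful deletion.

I can't assume the same broth works across species, so I'll pilot both strains in Czapek-Dox, Sabouraud and our production medium. Each medium will come from one preparation, with a fungus-free flask processed alongside to expose background. I'll also ask for the deletion strain with the gene put back behind *gpdA*.

I'll profile total secreted protein and read well past the Man9 standard. I'll believe a peak if the parent and complemented strain have it while the mutant and blank don't.

Should extra peaks turn up only with *gpdA*, I'll conclude that the enzyme is active and my media probably don't induce it. Should all three strains look alike, I'll measure expression and look for redundant homologues before telling the team anything.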